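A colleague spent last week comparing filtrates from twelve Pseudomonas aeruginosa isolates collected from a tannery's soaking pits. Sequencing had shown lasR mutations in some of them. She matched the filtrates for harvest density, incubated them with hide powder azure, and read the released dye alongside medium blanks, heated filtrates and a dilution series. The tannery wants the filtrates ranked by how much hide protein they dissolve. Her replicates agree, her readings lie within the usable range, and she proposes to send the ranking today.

The assay suits the request, and she should send the ranking.

Hide powder deserves suspicion when it is used to decide whether an isolate has lost LasR-controlled protease secretion. Some lasR mutants keep a normal hide signal while their digestion of casein and elastin falls steeply, so that classification needs milk agar and Elastin-Congo Red.

Here, however, the tannery has asked how much hide protein each filtrate dissolves. Bulk digestion of hide is the quantity of interest, and she has measured it directly. If a lasR mutant's filtrate releases plenty of dye, it belongs near the top of the list, whichever enzymes are responsible. A low elastin reading would give her no reason to move it down.

She should subtract the medium blank, convert the readings to relative activity with her dilution series, and rank the replicate means with their scatter shown. Filtrates that differ by less than that scatter can be treated as tied. The report should state the growth conditions and describe the result as hide-digesting activity. No further substrate is needed.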